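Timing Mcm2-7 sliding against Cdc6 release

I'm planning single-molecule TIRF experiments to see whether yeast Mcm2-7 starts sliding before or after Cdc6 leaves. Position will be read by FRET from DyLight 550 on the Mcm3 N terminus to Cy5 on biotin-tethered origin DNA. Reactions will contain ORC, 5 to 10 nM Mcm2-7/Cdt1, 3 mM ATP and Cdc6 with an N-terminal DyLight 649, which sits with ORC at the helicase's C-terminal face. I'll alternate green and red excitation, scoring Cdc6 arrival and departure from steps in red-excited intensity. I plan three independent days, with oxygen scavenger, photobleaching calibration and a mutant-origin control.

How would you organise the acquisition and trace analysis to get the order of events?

Cy5 and DyLight 649 share a detection channel, so the first question is whether Cdc6 could act as a second acceptor and make its departure look like sliding. The donor is at the helicase's N-terminal face and Cdc6 at the opposite end, roughly 10 nm or more away. With a Förster radius of roughly 5 to 6 nm, transfer should be a few percent at most, too little to mimic a substantial change in FRET to the DNA.

Cy5 bleaching could also resemble Cdc6 departure, but the two are distinguishable. Cy5 supplies a baseline present before any protein binds, and Cdc6 adds a step above it. Cdc6 loss returns the signal to that baseline, whereas Cy5 loss abolishes FRET and leaves no red signal once Cdc6 has gone. The bleaching calibration will show how often Cdc6 dye loss masquerades as release.

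The design should therefore resolve the order. Record each DNA's Cy5 intensity before adding protein, then alternate green and red frames, starting at roughly 100 to 250 ms each, with power low enough that dye lifetimes greatly exceed Cdc6 dwells. Select single-Cy5 spots showing one Cdc6 and one helicase arrival, and require Cy5 to survive beyond both transitions. Calculate FRET from green frames, correcting for background, leakage and direct excitation of both red dyes. Independently locate the Cdc6 down-step in red frames and the start of the sustained FRET change in green frames, using the actual frame times.

For each molecule, subtract the Cdc6 departure time from the sliding onset time, then plot these lags and the FRET traces aligned on departure. Positive lags mean that detectable sliding follows release, negative lags mean that it precedes release, and lags within one excitation cycle should be reported as unresolved.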